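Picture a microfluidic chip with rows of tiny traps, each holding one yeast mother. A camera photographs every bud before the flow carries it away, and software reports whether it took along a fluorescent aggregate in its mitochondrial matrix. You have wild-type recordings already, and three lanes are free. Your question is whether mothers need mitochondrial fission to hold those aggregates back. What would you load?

Load dnm1Δ fzo1Δ as your test, dnm1Δ mgm1Δ beside it, and plain dnm1Δ only to control for shape. Why? The single mutant keeps fusing its mitochondria into nets, and nets concentrate aggregates. Your software could then report excellent retention with no fission at all. Removing Fzo1 as well preserves tubules, so expect slower clustering and more buds carrying aggregates. Removing Mgm1 instead is thought to break up the matrix, suppressing the clustering that remains, although it also disturbs cristae. Compare each lane with wild type, and remember that both doubles test fission and fusion together.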